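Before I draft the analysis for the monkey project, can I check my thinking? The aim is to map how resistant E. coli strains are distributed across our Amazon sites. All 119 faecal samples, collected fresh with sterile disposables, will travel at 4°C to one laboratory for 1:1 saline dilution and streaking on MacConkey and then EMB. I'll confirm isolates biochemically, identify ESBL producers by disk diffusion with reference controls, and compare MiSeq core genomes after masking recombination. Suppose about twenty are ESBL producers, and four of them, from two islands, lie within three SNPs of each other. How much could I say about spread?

Three SNPs is a very small distance. E. coli accumulates roughly one to a few substitutions per genome per year, while unrelated isolates, even of one sequence type, usually differ by tens to thousands. Provided you compare most of the genome, your four probably share an ancestor within months to a few years.

Since everything passes through one laboratory, I would consider whether cross-contamination could produce that match. Faeces typically carry roughly a million to a hundred million E. coli per gram, so a 10 µl loop of your dilution delivers thousands to hundreds of thousands. A trace transfer of tens of cells would seldom supply the colony you pick. You have no enrichment or antibiotic selection to amplify it, and growth is negligible at 4°C. Explaining four isolates would take repeated gross carryover or mix-ups of cultures or DNA, which is unlikely with ordinary care. Check the processing order, and re-isolate from the original samples if the four were neighbours.

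The same arithmetic limits your map. Picking a few colonies from antibiotic-free plates will usually miss an ESBL strain making up 1% of an animal's E. coli. Twenty of 119, about 17%, is therefore a minimum for carriage, and apparently negative sites may still harbour the clone. This does not weaken the matches you find.

You could reasonably report that one ESBL-producing clone occurs on both islands, indicating recent spread or exposure to a shared source. You could not establish direction, rate or direct monkey-to-monkey transmission, because people, food or river water could produce the same pattern. Describe them as four samples unless you know they came from different animals, and compare their ESBL genes and plasmids. Sampling water and nearby people or livestock would help identify the route.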